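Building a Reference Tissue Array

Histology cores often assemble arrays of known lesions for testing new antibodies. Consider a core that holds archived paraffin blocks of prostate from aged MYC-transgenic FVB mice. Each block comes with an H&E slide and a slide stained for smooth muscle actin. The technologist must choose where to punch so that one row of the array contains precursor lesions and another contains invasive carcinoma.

Before punching, stain a fresh section for keratin 5 or p63, checking that benign glands label. Reserve the carcinoma row for glands that infiltrate stroma or fat and have no basal cells on two levels. Selection by missing actin would put precursors in that row, because noninvasive cribriform glands often lose nearly all their muscle while some basal cells survive. Small buds entering the stroma from these glands belong in a separate row, labeled apparent microinvasion. Do not reject them for having modest nucleoli, since early invasive cells look less atypical than intraepithelial neoplasia.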